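Read hastily, fine-scale maps of Neanderthal ancestry can suggest that selection favoured it, since more turns up where chromosomes are seldom reshuffled. But inherited segments stay longer in those regions, and long ones are easier to spot. The pattern probably reflects ease of detection.

My other reading concerned evolving populations, scored for repeatability by dividing shared mutated genes by all mutated genes. Short-lived mutations private to one population swell only the denominator. A treatment full of them looks less repeatable, even when its lasting changes are just as alike.

I take from both that a score can separate groups through a trait that nobody meant to compare.

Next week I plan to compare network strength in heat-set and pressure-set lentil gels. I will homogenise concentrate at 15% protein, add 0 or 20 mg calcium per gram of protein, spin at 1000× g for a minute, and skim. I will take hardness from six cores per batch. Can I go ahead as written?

My score is hardness, and my counterpart to segment length or transient mutations is porosity. With calcium, the suspension may already be a weak gel when I spin it, so skimming will miss the bubbles inside. Heat coarsens these and pressure shrinks them. My heated calcium gels will probably be penalised, and I would call their network poor.

I can't filter holes out of a force curve as one filters mutations from a list, so I need more measurements before starting. I'll book the rheometer for G′, the storage modulus, at 1 rad/s in the linear range, and photograph sections of all four treatments. If lower hardness comes with larger voids and unchanged G′, I'll record suspected defects and withhold any claim of a weaker network.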